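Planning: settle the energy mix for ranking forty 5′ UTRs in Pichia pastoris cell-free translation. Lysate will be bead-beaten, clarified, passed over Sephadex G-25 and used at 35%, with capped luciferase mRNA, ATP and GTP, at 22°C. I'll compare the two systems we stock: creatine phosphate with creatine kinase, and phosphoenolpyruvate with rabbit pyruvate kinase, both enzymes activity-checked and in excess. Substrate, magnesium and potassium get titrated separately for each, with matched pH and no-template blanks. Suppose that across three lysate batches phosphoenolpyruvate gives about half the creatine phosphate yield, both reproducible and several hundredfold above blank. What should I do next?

A twofold gap is tempting to explain, but I need to know whether any explanation would alter my choice. Phosphoenolpyruvate binds magnesium, brings counterions and can shift pH, while pyruvate kinase needs potassium. Those would be good grounds for suspecting an unfair comparison if I had used one buffer for both. With separate titrations, matched pH and active enzymes in excess, each system has already had its fair chance.

The lysate itself could be responsible. G-25 removes small metabolites but retains enzymes, so Pichia phosphatases and enolase may divert phosphoenolpyruvate, whereas yeast has no creatine kinase pathway of its own. Phosphate accumulation might also end one reaction sooner. I could chase that with ATP time courses or inhibitors, but success would merely rescue a reagent I have no need to use. Agreement across three batches already makes a peculiar preparation unlikely.

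Might the difference lie in the light rather than the protein? If the luciferase is firefly, carried-over ATP could matter, but dilution into assay reagent with excess ATP should largely erase that. Any remaining effect of the mix on the enzyme would be shared by all forty constructs, since they make the same reporter, and would cancel from their order.

The ranking itself deserves a little more thought, because scanning through structured leaders depends on ATP and on magnesium. Some closely matched UTRs could swap places between mixes. Yet neither mix is a privileged imitation of the cytoplasm, so running the panel in both would not tell me which order was truer. What I need is one reproducible condition with room to measure weak leaders. At several hundredfold above blank, even a leader twenty times worse than my test transcript would be comfortably readable, and the brighter system adds margin.

I'll take creatine phosphate with creatine kinase, fix substrate, magnesium and potassium at their titrated optima, and move on to ranking the forty UTRs. I am confident that the energy mix is settled well enough for this purpose.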